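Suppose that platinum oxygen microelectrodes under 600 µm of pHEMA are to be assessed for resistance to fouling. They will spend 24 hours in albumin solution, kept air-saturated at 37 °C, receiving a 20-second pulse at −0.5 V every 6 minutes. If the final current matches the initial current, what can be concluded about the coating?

A change in oxygen supply can be dismissed, because saturation is maintained throughout.

Notice, however, that the sensors undergo two treatments, exposure and repeated measurement. Wherever reading an instrument has a cumulative effect on it, a steady output may be the sum of two opposing changes.

Albumin lowers this design's response by about a fifth in a day. Pulsing raises it, by a mechanism not yet established, and 240 pulses at an estimated 0.1% each would add about a quarter. The two could nearly cancel, and a fouled sensor would be declared resistant.

The flat result is therefore inconclusive. Frequent pulses can increase the current even with ample time for oxygen replenishment, so a fouling test must use few of them. Pulse hourly, with at least three sensors in albumin and three in plain buffer, where the expected gain is only about 3%. Judge fouling from the difference between the groups. If 6-minute readings are needed later, measure their drift separately, without protein.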